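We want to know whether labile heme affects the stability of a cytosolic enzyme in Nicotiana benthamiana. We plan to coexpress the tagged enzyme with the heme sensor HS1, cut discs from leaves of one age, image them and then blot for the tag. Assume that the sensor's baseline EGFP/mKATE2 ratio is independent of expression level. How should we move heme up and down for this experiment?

Most people would worry first that patchy expression will distort the heme readings, but your ratio's independence from expression takes care of that.

My concern is that you must dose a protein deep inside living tissue. When surrounding layers keep a treatment out, its target appears indifferent to it. This happens with membrane transporters: a reagent aimed at an inward-facing cysteine can seem a feeble inhibitor until detergent opens the membrane and reveals its full effect.

For you, the tempting reagent is hemin. If it stayed outside the cells, your blots would match, and you could dismiss real regulation without ever having changed cytosolic heme. Soaking these discs in hemin can give no detectable sensor response, with poor uptake the likely explanation. The record across labs is inconsistent, so test it beside the treatments below before relying on it. Surfactants are still an untried fix.

I would drive the leaf's own pathway. Raise heme with 0, 0.5, 1 and 2 mM 5-aminolevulinic acid in 20 mM Tris, pH 7.4, for about 24 hours in darkness. Lower it with 0, 125, 250 and 500 µM gabaculine for 24 hours, going higher if needed. Don't judge success by total extractable heme, which may hardly change. Interpret the blots once the cytosolic ratio has fallen with the precursor and risen with gabaculine.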